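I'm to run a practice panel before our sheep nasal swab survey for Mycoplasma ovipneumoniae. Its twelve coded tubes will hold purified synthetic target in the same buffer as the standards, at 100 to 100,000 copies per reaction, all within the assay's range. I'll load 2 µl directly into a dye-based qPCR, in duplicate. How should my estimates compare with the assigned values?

Undiluted samples read against clean standards give me pause, since a sample's other ingredients can restrain an enzyme and make the target seem scarce. Enzymes can miss a diatom sugar polymer altogether in concentrated culture medium, possibly because other polymers block them. Real sheep nasal extracts can inhibit this qPCR enough that tenfold dilution uncovers several times more positives.

For that to happen, though, the sample must contain something that the standards lack. These tubes have never held mucus, sheep DNA or extraction reagents, and their buffer is the standards' own.

I therefore expect all twelve to amplify and to match their assigned values within ordinary scatter, with no downward bias. I'll run them neat as planned, check the melt peaks and read the copies straight from the curve.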